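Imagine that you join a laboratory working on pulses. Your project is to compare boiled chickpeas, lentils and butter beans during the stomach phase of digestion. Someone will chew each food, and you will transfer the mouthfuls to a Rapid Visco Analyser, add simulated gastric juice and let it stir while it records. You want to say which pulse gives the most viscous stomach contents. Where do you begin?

You begin by looking inside the cup. With chewed cereal foods, the paddle hauls the mouthful around the smooth cup and mixes it badly. You still get a curve, but you cannot take it for the curve of a mixed digest. We have only passing reports of that, and how pulses behave is not established. So start a practice run of each pulse, halt it early, and see whether a lump is sitting on the paddle.

What if it is? For breads and porridge, wall baffles work. You take three plastic strips, one millimetre by one by fifty, and mount them vertically, evenly spaced, inside the cup. You keep the normal paddle, which now clears them by about a millimetre. For chickpeas that is worth trying, but you must look again to confirm that they mix. You have also changed the geometry, so your viscosities are comparative.

Here, then, is your rule. If every pulse mixes, keep the plain cup. If any drags, fit the strips, verify mixing, and measure all three in that cup with unchanged settings.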